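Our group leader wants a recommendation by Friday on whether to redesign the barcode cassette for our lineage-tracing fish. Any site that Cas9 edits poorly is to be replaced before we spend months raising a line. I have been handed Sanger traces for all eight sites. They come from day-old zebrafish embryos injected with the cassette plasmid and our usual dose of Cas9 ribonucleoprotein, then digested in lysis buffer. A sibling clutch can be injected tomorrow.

A quick replacement list could condemn perfectly good sites. These lysates contain cytoplasmic plasmid, which seems to go largely unedited, so a flat trace cannot tell me that a site would fail once integrated.

Before recommending anything, I will reinject with twice the ribonucleoprotein, homogenize the embryos cold at 24 hours, and collect the crude nuclear pellet. I will pass it through a 1 M sucrose cushion twice (5,000 × g, 8 minutes) and sequence from that DNA, treating the values as relative activities.

Since support for this is slim, I will include a cloned, known-active target as a check.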